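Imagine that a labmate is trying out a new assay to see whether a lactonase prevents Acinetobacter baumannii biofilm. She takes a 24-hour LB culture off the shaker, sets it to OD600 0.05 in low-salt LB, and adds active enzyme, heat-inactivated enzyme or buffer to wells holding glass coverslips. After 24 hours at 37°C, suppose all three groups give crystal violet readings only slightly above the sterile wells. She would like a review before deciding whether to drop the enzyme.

Repeat the whole experiment from a starter grown without shaking before judging the enzyme. Her buffer controls hold too little biofilm for a reduction to show, so similar readings across the groups say little about prevention. On glass, A. baumannii from a static starter builds much more 24-hour biofilm than it does from a shaken one, even when both begin at the same OD.

She should leave the LB starter undisturbed for 24 hours at 37°C, mix it in a consistent way, and dilute it straight to OD600 0.05 in low-salt LB. That single suspension should supply the active enzyme, inactivated enzyme and buffer wells. The old controls cannot be reused, because comparing across starter conditions would confuse the enzyme's effect with the starter's.

After staining, she should subtract the sterile blank and calculate percent prevention as 100 × (1 − enzyme reading ÷ buffer reading), for both enzyme preparations. The decision to keep or drop the lactonase should rest on independent repeats of this run, each begun with a static starter.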